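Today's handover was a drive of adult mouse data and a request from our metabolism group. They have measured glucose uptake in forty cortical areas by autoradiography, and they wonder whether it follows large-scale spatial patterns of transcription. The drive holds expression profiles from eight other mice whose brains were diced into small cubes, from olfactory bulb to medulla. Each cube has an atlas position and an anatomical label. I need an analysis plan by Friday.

My first impulse is to filter on the cortex label, in case the cerebellum swamps everything. But partial least squares against location seeks expression that covaries with position, so big regional differences can help orient it. Cortical cubes alone resemble each other and may define the directions poorly. The filter belongs after the fit.

So I will remove mouse effects over whole brains, leaving differences between structures intact. I will fit all cubes' centered expression to their standardized coordinates, folding left onto right, and choose the number of components by tenfold cross-validation, also testing on withheld mice. Multiplying expression by the final rotation matrix gives each cube its scores. At that point I can pull out the cortical cubes, average by area, and fit uptake = b₀ + b₁T₁ + b₂T₂ + error. I will add a third score only if it validates, because mice may lack a clear third gradient.

I can't assume that a benefit with limited human support carries over. I'll bootstrap the R² gap against a cortex-trained version, and compare with plain coordinates and spatially matched null maps.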